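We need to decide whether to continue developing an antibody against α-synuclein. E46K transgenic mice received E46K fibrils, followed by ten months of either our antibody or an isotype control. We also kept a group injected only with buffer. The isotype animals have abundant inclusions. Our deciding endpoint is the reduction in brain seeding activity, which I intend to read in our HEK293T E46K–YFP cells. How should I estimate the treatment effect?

Change the reporter before spending your samples. E46K–YFP can give only background with these brains, in which case both arms would look alike however well the antibody worked. Use full-length α-synuclein–YFP with E46K and A53T together. The first mutation should suit the seed's fold, and the second may let aggregation keep pace with cell division.

Support for this is narrow and the mechanism is a hypothesis, so begin by running inclusion-positive isotype brains and buffer brains on both lines. Proceed only with a line that clearly distinguishes them.

Next, load equal amounts of tissue from every mouse, image at about four days, and express total aggregate fluorescence per cell. Average the wells for each animal. Using group means from that one line, calculate the fractional drop in signal as 1 − (antibody − buffer)/(isotype − buffer). Give a confidence interval across mice, and expect considerable scatter.

Before deciding, verify that residual inoculum is too dilute to register. Also examine apparently cleared brains by phosphorylated α-synuclein staining and insoluble α-synuclein blots, since aggregates there would cast doubt on the negative readings.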